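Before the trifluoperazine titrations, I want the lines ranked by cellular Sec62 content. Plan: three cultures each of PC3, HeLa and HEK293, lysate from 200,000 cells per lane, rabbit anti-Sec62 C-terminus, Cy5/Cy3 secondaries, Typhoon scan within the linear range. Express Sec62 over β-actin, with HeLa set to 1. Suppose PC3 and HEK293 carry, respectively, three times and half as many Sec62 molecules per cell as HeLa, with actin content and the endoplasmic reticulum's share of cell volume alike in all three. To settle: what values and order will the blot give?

Within the linear range, each band's fluorescence is proportional to the amount of its protein in the lane. Dividing Sec62 by β-actin corrects for loading, and setting HeLa to 1 cancels the differences in antibody and dye response. Since actin per cell is alike, the ratio tracks Sec62 per cell. Could a higher value merely reflect more endoplasmic reticulum? Its share of cell volume is alike in these lines, and the ranking concerns total cellular Sec62 anyway, so no organelle correction is needed.

Expected values, allowing for ordinary scatter among the three cultures, are about 3 for PC3, 1 for HeLa and 0.5 for HEK293. The order for the titrations is PC3 > HeLa > HEK293.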